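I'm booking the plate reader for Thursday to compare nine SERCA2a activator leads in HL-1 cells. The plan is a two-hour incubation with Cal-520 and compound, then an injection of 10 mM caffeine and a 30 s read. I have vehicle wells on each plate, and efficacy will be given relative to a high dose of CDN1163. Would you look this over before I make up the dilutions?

Two hours in high-dose CDN1163 is what catches my eye. It boosts the peak, but can also extend half-decay from a few seconds to beyond your entire read, possibly through slower Na⁺/Ca²⁺ exchange. That may inflate your reference and shortchange cleaner leads. Evidence is limited, so pilot that dose with a three-minute recording.

Report each baseline-subtracted peak as a percentage of same-plate vehicle, keeping CDN1163 to show responsiveness. Also time every well's fall from peak to half amplitude. Rank only doses whose decay stays near vehicle, and flag much slower ones as possibly off-target.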